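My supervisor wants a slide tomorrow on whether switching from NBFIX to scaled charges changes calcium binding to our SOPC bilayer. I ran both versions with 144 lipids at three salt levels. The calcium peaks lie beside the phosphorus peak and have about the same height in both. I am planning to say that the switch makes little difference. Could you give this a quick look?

That slide could report equal binding when NBFIX actually binds far less. It keeps calcium off the lipid oxygens while allowing hydrated ions to occupy the same depth, which preserves your peaks.

Tonight, count the distinct calcium ions within 0.325 nm of any phosphate or carbonyl oxygen in each frame, respecting periodic boundaries. Divide the mean by 144. For each run, obtain bulk concentration by multiplying the calcium-to-water ratio farthest from the bilayer by 55.5 M. Show bound ions per lipid against that concentration, and draw your conclusion from those two curves.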